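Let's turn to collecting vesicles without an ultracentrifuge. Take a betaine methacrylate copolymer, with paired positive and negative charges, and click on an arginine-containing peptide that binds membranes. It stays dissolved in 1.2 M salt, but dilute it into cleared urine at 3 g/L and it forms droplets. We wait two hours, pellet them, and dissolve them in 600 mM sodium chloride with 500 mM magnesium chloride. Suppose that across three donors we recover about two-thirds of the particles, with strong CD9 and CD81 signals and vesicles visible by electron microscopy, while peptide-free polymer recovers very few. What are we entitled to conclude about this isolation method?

A particle count does not identify what was counted, so residual polymer droplets or urinary aggregates could inflate the recovery. For that to overturn the result, they would have to make up much of the recovered population. The release solution has an ionic strength of about 2.1 M, which should screen the charge pairing that holds the droplets together and leave dissolved chains that scatter weakly. Polymer also would not explain both the tetraspanin signals and the vesicles seen by microscopy. Some uromodulin or other anionic material may accompany an arginine-containing peptide, which limits claims about purity without undermining capture.

Vesicles might alternatively just sediment or become trapped as the droplets form. The peptide-free polymer undergoes the same handling and recovers very few particles, so these routes contribute little.

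Finally, the concentrated salt could shrink vesicles or strip loosely bound proteins. Wholesale destruction is inconsistent with the high particle recovery and visible vesicles, although subtler changes would escape these measurements.

The supported conclusion is that the method achieves peptide-dependent capture and release of extracellular vesicles from urine without ultracentrifugation, yielding CD9- and CD81-positive material and about two-thirds of the measured particles in these three donors. That is a sound proof of principle. The figure describes particle recovery, while purity, equal recovery of vesicle subtypes and retained biological activity would each need their own measurements.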